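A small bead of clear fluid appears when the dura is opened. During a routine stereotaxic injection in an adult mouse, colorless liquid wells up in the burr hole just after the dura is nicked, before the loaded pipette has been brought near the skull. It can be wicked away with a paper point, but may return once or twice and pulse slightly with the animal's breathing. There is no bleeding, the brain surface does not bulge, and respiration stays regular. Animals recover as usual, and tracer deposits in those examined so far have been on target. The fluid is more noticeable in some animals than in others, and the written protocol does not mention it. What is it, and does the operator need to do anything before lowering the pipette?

The fluid is cerebrospinal fluid, and it is normal. Nicking the dura usually opens the arachnoid beneath it as well, letting a little CSF escape. It pulses because intracranial pressure changes with breathing, and the amount varies with the size and position of the opening.

The operator only needs to wick it away, touching the paper point to the bone edge to spare the brain, and carry on. There is no need to wait for the hole to stay dry. If depth is measured from the brain surface, zero immediately after wicking, because zeroing on the bead will make the injection too shallow. Check that the pipette flows before bringing it into the hole, where a test droplet would be hard to see, then lower it promptly so that tracer does not diffuse from the tip into the fluid. Once it is in, a film of CSF or sterile saline helps keep the surface moist.

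Persistent bleeding, bulging brain or irregular breathing would be reasons to pause, but none is present here. A line in the protocol saying that a little clear fluid is expected would reassure the next operator.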